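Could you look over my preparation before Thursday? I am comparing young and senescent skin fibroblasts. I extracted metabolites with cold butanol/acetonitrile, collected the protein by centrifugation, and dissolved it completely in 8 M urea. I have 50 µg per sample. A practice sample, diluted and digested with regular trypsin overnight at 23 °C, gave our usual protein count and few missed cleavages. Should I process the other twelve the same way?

Your practice result can be taken at face value. Overnight digestion at room temperature becomes a concern after this solvent extraction when the protein is digested as an aggregate on silica beads. In that setting, well-cleaved peptides can conceal lost identifications, and rapid trypsin at 60 °C does better. You dissolved your protein completely in urea, so that concern does not apply.

Process the remaining twelve as you did the first. Reduce and alkylate, then dilute to 1 M urea with your digestion buffer at about pH 8. Give each 50 µg sample 1 µg of regular trypsin and leave it at 23 °C for around 14 hours. In the morning, acidify with trifluoroacetic acid and desalt. There is no reason to buy another enzyme or to add heat, which would encourage carbamylation by the urea.

Handle young and senescent samples in the same batch and mix their injection order. Then apply your normal checks of identifications, coverage, replicate variation and missed cleavages.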